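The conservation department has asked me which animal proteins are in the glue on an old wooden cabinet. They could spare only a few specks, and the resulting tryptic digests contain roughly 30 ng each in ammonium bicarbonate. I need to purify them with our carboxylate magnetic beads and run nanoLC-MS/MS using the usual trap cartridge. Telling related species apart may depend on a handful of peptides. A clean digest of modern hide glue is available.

Every peptide counts here, and at 30 ng an unassisted bead clean-up is likely to lose some. The decision that matters most is what to add beforehand to protect them.

SDS comes to mind, but the amount I could safely use shrinks with the sample. A 250 ng digest tolerates 5%, whereas a 10 ng digest forfeits some three quarters of its identifications with just 1%. My specks are uncomfortably near the lower figure. A blend of polyethylene glycols at 0.01–0.1% is the better carrier, since on a trap system it can lift results above even those of unprocessed material.

Here is my bench plan.

1. I blend equal amounts of PEG 200, 400, 600, 3000, 4000 and 8000 into a 2% solution in water.
2. For 0.1%, I dose 14.25 µL of glue digest with 0.75 µL of the blend before it meets any beads.
3. I pipette in 6 µL of washed 50 µg/µL bead slurry, made from hydrophilic and hydrophobic types in equal shares.
4. I mix in 399 µL acetonitrile, bringing it to 95%. The tube rests for 5 minutes and spends 2 on the magnet before I remove the supernatant.
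5. I rinse by resuspending in 500 µL acetonitrile, twice.
6. I recover the peptides in two rounds of 54 µL of 2% acetonitrile, pool them and clarify at 20,000 × g for 10 minutes.
7. I concentrate the clear liquid and acidify it, with PEG 20,000 at 0.001% in the autosampler vial.

The benefit is unproven for glue, so I'll rehearse on 30 ng portions of the modern digest: three each without PEG, with 0.01%, with 0.1% and left unprocessed. I'll examine peak width and log2 intensity ratio across the gradient, watching for missing hydrophobic peptides near the end, and adopt the lowest fully effective level. I should also tell the instrument manager that traces of PEG survive and that their long-term effects are unknown.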